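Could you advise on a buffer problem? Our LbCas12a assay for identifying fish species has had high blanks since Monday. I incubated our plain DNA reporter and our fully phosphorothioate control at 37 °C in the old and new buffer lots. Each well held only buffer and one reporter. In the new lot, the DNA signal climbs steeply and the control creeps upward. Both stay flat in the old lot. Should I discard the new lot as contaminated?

A hasty verdict that Cas12a was cutting your control would leave a bad buffer in use. That explanation belongs to wells containing activated LbCas12a, which can cleave reporters made entirely with phosphorothioate or 2′-O-methyl. There, complete protection takes locked nucleic acid (LNA) at every position, since partial LNA only slows or redirects cutting. Findings vary between labs, so check any such control with and without target.

Your wells held only buffer and reporter, so contamination is the right reading. Many ordinary nucleases cut DNA quickly and phosphorothioate slowly. Proceed as usual.

1. Set aside the new lot and every mix made from it.
2. Prepare a replacement with fresh stocks, nuclease-free water and clean tubes.
3. Incubate the plain DNA reporter in the old, suspect and replacement buffers, in triplicate, for longer than your assay.
4. Accept the replacement if it stays as flat as the old lot.
5. Confirm that complete no-target reactions are back to normal, then repeat the affected fish samples.

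You need no new reporter for this diagnosis.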